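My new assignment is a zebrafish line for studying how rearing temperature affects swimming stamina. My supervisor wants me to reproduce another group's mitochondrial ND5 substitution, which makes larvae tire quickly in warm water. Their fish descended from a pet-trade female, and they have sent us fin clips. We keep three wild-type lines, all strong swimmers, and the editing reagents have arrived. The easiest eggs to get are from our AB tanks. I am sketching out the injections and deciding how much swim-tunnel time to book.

Before injecting, I should find out what else that pet-trade female passed down. Editing AB eggs and checking ND5 would reproduce one position, but the fatigue might also need an innocent-looking variant in another mitochondrial gene. I am thinking of fly CoI T300I, whose heat lethality requires CoIII leucine 109 and disappears with the usual proline. Strong swimming tells me nothing about such a partner.

I will sequence the entire mtDNA coding region from the clips and from our individual breeding females. The best match, carrying any variant known to be needed, supplies the eggs. If all differ substantially, I will request females from the original maternal line. Borrowing males would not help, because they do not transmit mtDNA.

I will breed through daughters onto one nuclear background, verify the edit, haplotype and comparable mutation load, and raise unedited maternal relatives as controls.

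One fly interaction does not prove that fish have another, so I will book only a small warm-water pilot. If the larvae swim normally, I will examine leftover mtDNA differences first and then consider nuclear modifiers.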